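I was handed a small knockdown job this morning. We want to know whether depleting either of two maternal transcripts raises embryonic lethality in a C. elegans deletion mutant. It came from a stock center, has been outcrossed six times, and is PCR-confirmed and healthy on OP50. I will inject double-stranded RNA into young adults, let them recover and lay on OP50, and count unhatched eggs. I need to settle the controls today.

Does this need an extra growth check first? I would want one for feeding RNAi, because a background mutation like RB2355's copper-importer defect can stay quiet on OP50 and become severe on HT115 alone. I would then compare outcrossed lines with an independent allele on pure HT115, since 1% OP50 can hide the trouble.

But my RNA goes in by needle, and these animals eat OP50 throughout. There is no diet change to expose anything. I will proceed as usual, injecting mutant and wild type with each RNA or a control RNA and comparing hatching.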